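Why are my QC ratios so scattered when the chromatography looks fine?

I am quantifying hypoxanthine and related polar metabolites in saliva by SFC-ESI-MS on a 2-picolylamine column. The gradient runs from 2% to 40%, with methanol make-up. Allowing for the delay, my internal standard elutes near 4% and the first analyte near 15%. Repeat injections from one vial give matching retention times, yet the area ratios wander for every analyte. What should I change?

Most people would first turn up the make-up flow or add a low-modifier hold to retain the standard better. Both leave it eluting in mostly CO2, where the spray can pulse even with make-up. That disturbs areas without shifting retention, and a noisy denominator affects every ratio.

Try starting at 11% instead, a few points short of your first analyte. Inject spiked saliva about six times from 11% and six times from 2%. For each set, calculate the relative standard deviation (100 × SD / mean) of the standard's area, the analyte areas and the ratios. If only the early peak is erratic at 2%, suspect pulsing, all the more if its UV area is stable. Do run both sets, as this fix has had little testing across instruments.

Then make sure the first analytes still separate and the standard is outside the solvent front. If it is in the front, or normalising still adds noise, move to a standard within the analyte window. Labelled hypoxanthine would suit, since saliva contains the unlabelled compound.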